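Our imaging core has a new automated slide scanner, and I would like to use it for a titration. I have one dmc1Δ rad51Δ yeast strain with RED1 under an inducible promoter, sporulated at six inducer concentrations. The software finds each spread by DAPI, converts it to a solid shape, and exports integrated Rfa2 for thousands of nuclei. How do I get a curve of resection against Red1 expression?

The natural first move is to plot the exported intensity against inducer. Unfortunately, those solid shapes enclose DAPI-poor gaps where RPA collects in large clumps. Clumping needs no resection and increases as Red1 declines, so the error follows your titration. Neither more nuclei nor background subtraction will remove it.

Run a rad50S version through the same concentrations to provide breaks without resection. Switch off hole filling and dilation. Use that control to define a separate object class with large area and low DAPI, then lock the settings for every slide.

Scan Zip1-positive nuclei collected before spindle separation. At each concentration, export clump frequency, the clumps' share of background-subtracted signal, and chromatin intensity outside clumps minus retained area times background per pixel. Do not let the software reject clump-bearing nuclei.

This segmentation is unvalidated, so require near-baseline rad50S values and a curve that tolerates modest threshold changes. Then establish tract length by hotspot Southern blotting of the same cultures, assessing break levels separately. Matching trends would not validate the scanner, since clumping and real resection rise together.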